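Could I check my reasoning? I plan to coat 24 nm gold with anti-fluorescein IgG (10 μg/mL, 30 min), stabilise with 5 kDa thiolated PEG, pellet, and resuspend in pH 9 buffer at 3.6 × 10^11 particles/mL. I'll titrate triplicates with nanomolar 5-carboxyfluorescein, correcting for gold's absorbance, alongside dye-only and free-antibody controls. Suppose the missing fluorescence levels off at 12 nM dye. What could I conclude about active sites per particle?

Let's put both quantities in the same units. We have 3.6 × 10^14 particles per litre, which is 0.60 nM. If the plateau corresponds to 12 nM of dye bound and quenched, we get 20 dye molecules per particle. A 24 nm sphere has about 1,800 nm² of surface, enough for roughly 15 to 30 IgG molecules depending on orientation, so 20 working sites is physically reasonable.

Could the stabiliser be taking up dye? It would have to hold several nanomolar to change our answer much. At pH 9, carboxyfluorescein is highly charged and water-soluble, while PEG is neutral, hydrated and screens the gold. Any weak association should grow roughly linearly over this range, whereas we see saturation at nanomolar concentrations, as expected for an antibody. We can reasonably dismiss that.

Next we ask whether unbound antibody came along with the pellet. We started with about 67 nM IgG, or at most 133 nM sites. Leaving 1% of the liquid and restoring the original volume would contribute roughly 1 nM, about a tenth of the signal. That is a modest correction with a cleanly drained pellet, and titrating the supernatant from a second spin would measure it.

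Finally, bound dye may not be completely dark. Anti-fluorescein antibodies generally quench strongly, and our free-antibody control gives the efficiency. At 90% quenching, a deficit equivalent to 12 nM would mean about 22 sites, and nearby gold would tend to shrink that correction.

So we can conclude that there are about 20 accessible, active sites per particle on average, taking 12 nM as the bound amount from the plateau height or extrapolated equivalence point. That equals the capacity of ten fully active IgGs, although more may be present with one or both arms blocked. We would need a separate measurement of antibody loading to state the fraction active.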